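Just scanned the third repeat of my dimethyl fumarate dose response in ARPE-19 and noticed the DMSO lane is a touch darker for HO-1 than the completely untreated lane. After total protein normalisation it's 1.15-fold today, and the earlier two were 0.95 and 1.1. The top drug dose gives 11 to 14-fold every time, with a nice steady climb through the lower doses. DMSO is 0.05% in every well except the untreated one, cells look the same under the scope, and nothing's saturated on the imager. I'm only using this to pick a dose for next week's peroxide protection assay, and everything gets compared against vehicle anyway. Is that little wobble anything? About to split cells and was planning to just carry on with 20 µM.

No, that wobble is nothing. Values of 0.95, 1.1 and 1.15 average about 1.07 and fall on both sides of 1, which is ordinary western variation, especially for a faint basal band. Beside a reproducible 11 to 14-fold induction it has no bearing on your dose choice, and comparing against vehicle covers it anyway.

Go ahead and split the cells, and carry on with 20 µM. For next week, keep DMSO at 0.05% and use the same pretreatment time as in these blots. Include a drug-only well, and keep seeding density consistent, because peroxide sensitivity in ARPE-19 depends strongly on confluence. Dilute the peroxide fresh, and if you haven't settled on a dose, run a short range and aim for about 50% viability in the vehicle group.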